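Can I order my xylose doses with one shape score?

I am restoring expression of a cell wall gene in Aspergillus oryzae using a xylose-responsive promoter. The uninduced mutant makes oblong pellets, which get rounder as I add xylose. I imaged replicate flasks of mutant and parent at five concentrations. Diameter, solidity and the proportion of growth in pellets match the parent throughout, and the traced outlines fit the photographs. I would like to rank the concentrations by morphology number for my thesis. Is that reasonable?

**Best answer:** Your scores come from two features of each outline, since morphology number is roughly (solidity/aspect ratio)^1.5. They can conceal rescue when scattered hyphal regrowth drags solidity down just as pellets round up. Your solidity stays at the parental value, so nothing offsets the change in aspect ratio, and size and pelleting need no rescue.

Go ahead with your ranking. Average the score within each flask, calculate the difference from the parent at the same xylose concentration, and put the smallest difference first. Use variation between flasks for your intervals.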